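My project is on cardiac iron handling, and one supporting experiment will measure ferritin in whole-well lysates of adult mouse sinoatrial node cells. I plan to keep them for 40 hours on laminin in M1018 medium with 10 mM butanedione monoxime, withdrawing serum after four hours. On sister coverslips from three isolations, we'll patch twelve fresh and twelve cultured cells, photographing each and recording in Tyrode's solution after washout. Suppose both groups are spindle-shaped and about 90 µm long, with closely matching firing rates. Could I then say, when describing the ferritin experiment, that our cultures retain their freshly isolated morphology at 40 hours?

The statement would describe the cultures used for ferritin measurement, so the relevant population is everything attached to the well at lysis. The evidence concerns twelve cultured cells chosen for patching, and its reach depends on how well they represent that population.

Several possible objections are minor. Sister coverslips are a reasonable proxy for wells given the same coating and medium, and three isolations provide adequate replication for a descriptive remark. Butanedione monoxime affects contraction and ion currents, but recording follows washout, and matching firing rates argue against a large lasting effect in the recorded cells.

Cell selection is harder to dismiss. An experimenter patching sinoatrial cells normally looks for a healthy, spindle-shaped, spontaneously beating cell and passes over those that have rounded, shortened or flattened. Both groups are therefore selected for the very appearance being compared. Adult myocytes commonly remodel in culture, and although serum withdrawal and contraction inhibition help limit this, they do not guarantee its absence. A culture in which 90% of cells kept their shape and one in which only 20% did could each supply twelve spindles about 90 µm long. The firing rates cannot distinguish these cases because they come from the same selected cells. The lysate, meanwhile, includes the altered cells too.

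On these data alone, the claim carries a real risk of presenting the best-preserved cells as typical of the whole culture. The supported wording is that cells selected for recording at 40 hours resembled freshly isolated cells in shape, length and firing rate. Before making the broader statement, photograph randomly chosen fields in the ferritin wells just after attachment and at 40 hours, scoring every cell for shape and length, with counts per area to reveal losses. The cultures can be said to retain their morphology if those distributions also agree.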